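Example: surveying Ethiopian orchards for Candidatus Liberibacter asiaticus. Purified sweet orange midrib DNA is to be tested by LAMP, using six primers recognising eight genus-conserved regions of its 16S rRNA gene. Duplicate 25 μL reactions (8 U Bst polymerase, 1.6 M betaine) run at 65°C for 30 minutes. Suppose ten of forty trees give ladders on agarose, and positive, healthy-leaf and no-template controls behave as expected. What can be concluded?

Let's start with what a ladder tells us. LAMP builds stem-loop products of increasing length, so a ladder means amplification occurred. We could worry about carryover or primer-driven artefacts, but these would have to strike ten trees while sparing the healthy-leaf and no-template controls. With duplicates and a short 30-minute incubation, that is unlikely to explain the result.

Now we ask whose DNA these primers recognise. Eight binding regions sound highly specific, but all eight are conserved across the genus. They help us separate Liberibacter from other bacteria, while giving us no dependable way to separate one Liberibacter species from another. The ladders would look essentially the same.

That would matter little if asiaticus were the only plausible species in these orchards. In Ethiopia, however, Candidatus Liberibacter africanus is established, particularly in cooler highlands, and asiaticus also occurs. Both inhabit sweet orange phloem and cause similar mottling. Africanus could therefore account for some or even all of our positives. Our controls cannot settle this, because a positive control shows that asiaticus amplifies without showing that its relatives fail to. Altitude would give us a hint, but no identification.

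We can conclude that ten of the forty sampled trees, or 25%, contain detectable Liberibacter DNA, with the species undetermined. We cannot report them as asiaticus, and the other thirty could still include low-level or patchy infections. Next we should test the ten positive extracts with species-specific PCR for both asiaticus and africanus, which would also reveal mixed infections, and confirm representative results by sequencing a discriminating region such as rplA-rplJ.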